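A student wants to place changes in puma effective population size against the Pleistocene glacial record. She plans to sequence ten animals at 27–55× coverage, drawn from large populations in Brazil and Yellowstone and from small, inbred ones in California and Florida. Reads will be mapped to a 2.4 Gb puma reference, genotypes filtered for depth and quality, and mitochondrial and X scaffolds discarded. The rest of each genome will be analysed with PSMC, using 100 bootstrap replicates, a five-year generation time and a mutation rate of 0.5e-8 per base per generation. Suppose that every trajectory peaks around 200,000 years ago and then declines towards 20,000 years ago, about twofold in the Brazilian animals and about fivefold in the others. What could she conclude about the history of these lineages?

It helps to follow the heterozygous sites, since their spacing is all that PSMC sees. They arise as mutations between an animal's two chromosome copies, and recent inbreeding erases them in long stretches. Could those stretches exaggerate the northern decline? They would have to be mistaken for ancestry tens of thousands of years old. Roughly, segments dating to 20,000 years ago span tens of kilobases, whereas inbreeding leaves megabases. PSMC assigns the latter to its youngest intervals, and the remaining genome still carries the older history. Masking them is an easy check, but I would expect little change, and outbred Yellowstone showing the same decline argues strongly against this artefact.

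Next, sites can be lost in sequencing or invented by mismapping. At 27–55×, with a puma reference and depth and quality filters, neither should approach the size of this contrast. Discarding X and mitochondrial scaffolds removes sequence with different inheritance.

The surviving sites become coalescence rates, then sizes and years. Here the assumptions matter more: doubling the mutation rate would halve both dates and sizes while preserving the fold declines, and the bootstraps omit that uncertainty. Coalescence also reflects migration, so the peak could partly represent subdivision rather than abundance.

She can reasonably conclude that the lineages share a similar older history, with effective size peaking around 200,000 years ago and then declining through the last glacial period, much more steeply in the ancestors of North American pumas. That decline long predates the recent inbreeding in California and Florida. Where the Brazilian and northern curves part gives a rough indication of divergence, compatible with a northern bottleneck or founder event. She should describe the timing as consistent with glacial influence, without claiming causation, and avoid interpreting the curves much more recently than 10,000–20,000 years ago.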